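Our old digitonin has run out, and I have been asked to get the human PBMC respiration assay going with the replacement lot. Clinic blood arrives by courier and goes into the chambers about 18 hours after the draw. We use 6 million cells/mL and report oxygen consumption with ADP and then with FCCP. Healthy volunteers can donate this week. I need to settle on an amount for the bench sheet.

Most people would titrate digitonin over rotenone, succinate and ADP and keep whichever dose gave the fastest respiration. PBMCs respond in two phases, though, and that dose is enough to suppress the uncoupled rate later on.

I need complete runs instead. I will hold volunteer blood for 18 hours too, since storage increases sensitivity, then try 2 through 6 µg per million cells in separate chambers. Each gets about 15 minutes with digitonin, pyruvate and malate. ADP, glutamate and succinate then give me P, and cautious FCCP steps without oligomycin give me E. I subtract the rotenone and antimycin A residual from each.

The bench sheet gets the dose with E/P closest to 1 and neither rate reduced. E above P suggests that some cells are still closed to ADP. E below P suggests excess detergent, and a fall in both rules the dose out.

Only one laboratory's experience backs this rule, so I will repeat it with another donor and flag later runs where either rate is under 80% of the other.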